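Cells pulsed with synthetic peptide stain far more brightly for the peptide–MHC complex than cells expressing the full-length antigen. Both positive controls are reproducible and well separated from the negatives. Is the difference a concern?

No, that difference is expected. Pulsing floods the surface MHC with ready-made peptide, usually at micromolar concentrations, and can load tens of thousands of complexes per cell. Full-length antigen has to be degraded, transported and loaded in competition with the cell's other peptides, often yielding only tens to a few thousand. Both controls are reproducible and clear of the negatives, so go ahead.

Each has its own use in the next run:

1. The pulsed cells confirm that the stain and cytometer are working. Keep them on scale, using settings that still resolve the dimmer population.
2. The cells expressing full-length antigen show that you can detect naturally processed peptide. They are the more realistic benchmark for samples that need processing, so judge those against this control and the matched negative.

Report background-subtracted median fluorescence, since percent positive can misrepresent a small shift of the whole population. Normalising to the full-length control helps when comparing days.

If you'd like a pulsed control closer to your samples, titrate peptide in tenfold steps from 10 µM to 0.1 nM and pick the nearest match. Wash pulsed cells separately and keep them away from test wells, because even a little stray peptide can load neighbouring samples.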